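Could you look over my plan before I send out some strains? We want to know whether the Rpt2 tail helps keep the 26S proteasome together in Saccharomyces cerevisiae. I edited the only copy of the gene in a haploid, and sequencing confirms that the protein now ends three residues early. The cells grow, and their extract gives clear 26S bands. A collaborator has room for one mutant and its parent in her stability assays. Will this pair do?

Yes, send that pair. A tail truncation can mislead when it takes only the final residue from Rpt2, because those proteasomes can withstand even the chaperone Nas6, which exposes weak attachment between the regulatory particle and core. Your protein ends three residues early, so its whole HbYX docking motif is already gone, and you have 26S to work with. No further allele is needed. Have your collaborator prepare both strains side by side and compare their stability as planned, bearing in mind that Rpt2 effects are milder than those of Rpt3 or Rpt5.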